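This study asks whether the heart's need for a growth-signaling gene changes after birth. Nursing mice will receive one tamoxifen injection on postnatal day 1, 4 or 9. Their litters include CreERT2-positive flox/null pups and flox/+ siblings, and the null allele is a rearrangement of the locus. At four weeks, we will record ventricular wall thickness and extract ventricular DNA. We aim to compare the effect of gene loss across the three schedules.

A quick comparison could declare the gene dispensable by day 9 when it had hardly been deleted. After one maternal dose, measured deletion can fall from tens of percent to about 1% in little over a week, far more than pup growth explains. That expectation rests on sparse kidney data, so we will establish the pattern in heart.

1. **Pilot each day.** We will measure the target locus for all three schedules before the main experiment. Neither weight scaling nor reporter expression will substitute for this. The day 9 assay will be designed for 1% or less.

2. **Choose the animals.** Deletion will be measured in Cre-positive flox/+ siblings, because the rearranged null may distort copy counts. Each schedule will include several litters, with litter as the unit of analysis.

3. **Count copies.** Duplex droplet digital PCR will use about 100 ng DNA per 25 µL. Percent deletion will be 200 × (1 − R/R0), where R is the ratio of copies inside to outside the floxed region and R0 is the wild-type ratio.

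4. **Set the detection limit.** Undeleted controls will define the noise. A ratio standard deviation of 0.02 corresponds to four percentage points. Results within the noise will appear as upper bounds that assume no retained excision circles.

5. **Confirm every schedule.** Such circles register as undeleted DNA, and their contribution might vary with age. We will therefore assay the chromosomal recombined junction in all groups, calibrated with known mixtures of recombined and unrecombined DNA. Wells will be merged to reach at least 100 positives, giving about 10% counting error. Every run will include early-induced and uninduced samples.

6. **Interpret the phenotype.** Differences in wall thickness will be attributed to developmental stage only where deletion is comparable. Otherwise, we will lower the day 1 dose to seek a match, or report that timing and deletion cannot be separated.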